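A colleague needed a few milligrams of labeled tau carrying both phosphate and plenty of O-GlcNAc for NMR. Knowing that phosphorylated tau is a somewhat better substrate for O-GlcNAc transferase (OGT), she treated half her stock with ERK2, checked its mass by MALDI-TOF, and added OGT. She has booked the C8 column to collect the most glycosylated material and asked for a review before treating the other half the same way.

The other half should be glycosylated and enriched before it meets the kinase. C8 enriches O-GlcNAcylated tau while it is unphosphorylated, but even four or five phosphates can erase the separation, probably because mixed phosphoforms hide the sugar's small retention shift. Her first batch will therefore likely stay at its crude occupancy. Heavy phosphorylation improves glycosylation only about 1.4-fold, whereas ERK2 adds nearly the same total phosphate with or without sugar.

1. Incubate about 0.8 mM unmodified tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.

2. Heat at 75°C for 15 minutes and centrifuge. Run the supernatant on C8 with roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes, collecting narrow fractions.

3. Measure each fraction by MALDI-TOF. Divide its mass gain over identically labeled, unmodified tau by 203 Da to obtain the mean GlcNAc count. Confirm that this varies across the peak, and pool the richest fractions according to the amount needed.

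4. Lyophilize the poor fractions, desalt into ammonium bicarbonate to remove acid, and lyophilize again. Repeat glycosylation and fractionation, then combine the enriched pools. Expect to keep about a third of the protein, averaging roughly two sugars.

5. Treat the desalted pool at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C.

6. Heat, centrifuge, desalt and lyophilize, keeping all the tau because further enrichment is unlikely.

7. Divide the additional mass by 80 Da to count phosphates, and compare with an unglycosylated control. Calculate site occupancies from HSQC intensities as modified/(modified + unmodified), summing split peaks.

The product will still be a mixture, and complete occupancy at one site would require protein ligation. The net advantage over the reverse order is not well quantified, so she should compare the sugar content of her two batches.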